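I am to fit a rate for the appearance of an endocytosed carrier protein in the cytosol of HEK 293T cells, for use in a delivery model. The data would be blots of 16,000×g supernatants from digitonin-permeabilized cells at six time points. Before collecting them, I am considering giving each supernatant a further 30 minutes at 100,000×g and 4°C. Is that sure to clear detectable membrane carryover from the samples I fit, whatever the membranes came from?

Most people would first check that PDI and BiP stay in the pellet, then fit the supernatant bands. That is not enough, because small membranes lacking both markers can remain suspended with cargo inside. My curve could then follow the filling of those membranes, and the model would treat it as entry into the cytosol.

So will the extra spin clear them? Yes. It removes detectable carryover and leaves free protein in solution. The membranes may be transport vesicles or fragments from handling, but either kind comes down.

I will do it at every time point, since I cannot assume the enclosed share is constant. I will blot equal cell equivalents before and after clearing, along with the pellets, and require the final supernatant to keep Hsp90 and lack PDI, BiP and ERGIC-53. Markers alone do not prove the carrier is free, so I will also check its trypsin sensitivity, with detergent and purified protein controls.

Extraction may be incomplete, so I will fit only the cleared signals and describe the rate as the appearance of extractable free protein.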